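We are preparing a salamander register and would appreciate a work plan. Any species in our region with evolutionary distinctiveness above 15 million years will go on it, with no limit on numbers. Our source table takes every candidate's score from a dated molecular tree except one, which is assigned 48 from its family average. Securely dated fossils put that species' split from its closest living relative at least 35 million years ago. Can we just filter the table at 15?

The 35-million-year split is the deciding detail, and it means you can. Distinctiveness adds up each branch's length divided by its number of descendant species, from root to tip. The final branch belongs to one species alone and counts in full. This salamander must therefore score at least 35, comfortably above 15.

Mixed tables cause trouble when an imputed value could put a species on the wrong side of the line. Such values can be too high or too low according to the method, and because results differ from lab to lab, you would normally check them in your own clade by recalculating or finding independent evidence.

Your fossils already supply that evidence for the only imputed candidate. Even if 48 is an overestimate, the species qualifies, and with unlimited places it displaces nobody. Building new trees to replace that value would not alter its membership.

Match the names to your regional checklist, cite the fossil date beside that entry, and register everything above 15.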